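When using Trpv1-Cre to ablate pain and temperature neurons in mice, one would expect proprioceptors to be spared, and would confirm this with lumbar parvalbumin counts and leg muscle spindles. However, Trpv1-Cre recombines in a subset of proprioceptors in cervical, thoracic and lumbar ganglia, and these selectively serve back muscles. In the first postnatal week, they have Ia, Ib and II endings in back muscles such as erector spinae, but not in abdominal muscle. They make VGLUT1-positive contacts on median motor column neurons at thoracic and lumbar levels, with little or no input to the limb-supplying lateral column.

The driver reaches these cells because they express endogenous Trpv1 as embryos. It is selective because proprioceptors differ molecularly by muscle target before birth, and the Trpv1-expressing cells belong to the Tox-positive back subtype. That subtype makes up only about a tenth of proprioceptors at L3-L4, so normal lumbar counts and limb muscles cannot establish sparing. Back-type neurons predominate at T6-T9, but thoracic totals could also look normal. Only about one in twenty proprioceptors expresses Trpv1 at embryonic day 15.5 at either level, although cumulative recombination may be higher.

Crossing the driver to a reporter such as Ai14 reveals the lineage. At the age you study, look for labeled parvalbumin neurons in thoracic and lumbar ganglia, and for labeled VGLUT1 boutons on ChAT-positive neurons in both motor columns. If proprioceptors are labeled, the first thing to try is comparing erector spinae endings, median column boutons and T6-T9 counts between ablated mice and littermates, alongside the limb checks, though the sensitivity of these counts to cell loss isn't established.

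In situ hybridization identifies the subtypes in newborns, with Tox marking back proprioceptors and Gabrg1 or Efna5 marking most hindlimb proprioceptors. C1ql2 probably marks abdominal ones, but that assignment rests on exclusion.

Ganglion labeling and median column targeting appear with both Trpv1-Cre; Ai14 and intersectional Trpv1-Cre; Pv-Flp; Ai65 reporters. Don't assume that every back proprioceptor recombines. It isn't established how many an ablation kills, or whether posture or gait changes. Adults and drivers for other genes need their own mapping. Adult ablation that depends on current TRPV1 expression might spare these cells, but don't assume that expression stops after birth. A toxin receptor switched on by constitutive Cre still marks the embryonic lineage, even when the toxin is given in adulthood.

Limb checks remain appropriate for claims about limb proprioceptors. Before claiming that a Trpv1-Cre ablation spares proprioceptors in general, examine back muscle and the median motor column as well.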